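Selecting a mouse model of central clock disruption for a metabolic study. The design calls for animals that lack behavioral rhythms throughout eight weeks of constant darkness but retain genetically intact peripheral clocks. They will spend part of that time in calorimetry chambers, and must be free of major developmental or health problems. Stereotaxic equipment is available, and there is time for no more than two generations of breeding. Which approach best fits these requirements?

I would use a forebrain Bmal1 knockout, made by crossing Camk2a-iCre BAC mice with floxed Bmal1 mice, as in Izumo and colleagues (2014). They are arrhythmic in constant darkness, retain peripheral clocks, and avoid the wasting and joint disease of global knockouts. Use that specific driver, because Camk2a lines differ in their coverage of the suprachiasmatic nucleus (SCN).

1. Cross Cre carriers with homozygous floxed mice, then cross Cre-positive daughters with homozygous floxed males. Passing Cre through females limits germline recombination, but genotype for the deleted allele too.
2. Expect one quarter of the second generation to be knockouts, so about 100 pups gives twelve per sex. Use Cre-negative floxed littermates as controls, ideally with a Cre-only group.
3. At 10 to 12 weeks old, record two weeks of activity in 12:12, then continue throughout darkness. Confirm arrhythmicity with actograms and periodograms in successive two-week windows, using infrared sensors because wheels alter metabolism.
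4. Allow two to three days of chamber acclimation, then record for at least three. Cover indicator lights, hold temperature steady, and vary servicing times. Analyze energy expenditure with body or lean mass as a covariate.
5. Confirm BMAL1 loss in the SCN and its retention in liver, muscle and fat.

The main limitation is that deletion extends across the forebrain, so metabolic effects cannot be assigned to the SCN alone. Peripheral rhythms will also dampen and drift apart despite intact genes.

Bilateral electrolytic SCN lesions are the better choice if you cannot get the lines promptly or need disruption to begin in adulthood. Operate on about twice the number needed, include shams, screen for arrhythmicity, and verify histologically, since neighboring hypothalamic damage can itself cause obesity. Injecting AAV-Cre into the SCN of floxed adults is preferable when anatomical specificity matters most, but incomplete coverage often leaves residual rhythms.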